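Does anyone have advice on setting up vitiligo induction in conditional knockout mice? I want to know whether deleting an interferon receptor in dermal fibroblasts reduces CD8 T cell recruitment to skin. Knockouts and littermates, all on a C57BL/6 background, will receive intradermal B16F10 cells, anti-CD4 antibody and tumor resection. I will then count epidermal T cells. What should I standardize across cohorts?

Your T cell counts come at the end of a chain in which injected cells form a tumor, the tumor primes a response against melanocytes, and T cells enter the skin. Weak induction could therefore resemble a recruitment defect.

Standardize the culture as well as the dose. In ordinary C57BL/6 mice, at least one B16F10 stock makes smaller day 12 intradermal tumors when it pellets black than when it pellets gray to white. Pale cells reportedly trigger vitiligo better too. Your knockouts may behave differently, so measure tumors in both genotypes.

Split about daily and harvest before the dishes pass 80% confluence, 3–5 passages after thawing. Inject 2 × 10^5 viable cells from a pale pellet that is at least 95% viable. If a culture goes black, turn first to another vial, whatever its viability.

For induction, exclude day 12 tumors outside 5–15 mm, and report exclusions by genotype. Allow for only 60–80% of controls depigmenting, and inject each cohort's knockouts and littermates from one pale suspension.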